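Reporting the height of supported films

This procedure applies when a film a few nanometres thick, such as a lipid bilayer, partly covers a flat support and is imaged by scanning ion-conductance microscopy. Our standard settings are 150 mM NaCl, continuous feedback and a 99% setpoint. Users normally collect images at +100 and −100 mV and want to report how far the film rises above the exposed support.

A quick average of the two heights can miss the thickness by several nanometres. Pipette standoff peaks near zero charge and falls for both signs, so its contribution survives averaging.

1. Prefer a step between identically charged layers, where standoffs cancel. For height above the support, use atomic force microscopy at about 100 pN, or continue below.
2. Allow 2–5 minutes for settling after switching bias, then level, align and subtract the scans. With Δh = h(−100) − h(+100) in nm, σ_film − σ_support ≈ 5.8 Δh in mC/m².
3. Compute standoff d(σ, V) from axisymmetric Poisson–Nernst–Planck approach curves over ±50 mC/m², meshing finer than the Debye length near surfaces. Use your own pipette geometry, because standoff scales with radius.
4. Record repeated approaches over bare support at both biases, working quickly to limit drift. Match their standoff difference to the model to find σ_support, since step 2 gives only a contrast.
5. Report t = h(V) − d(σ_film, V) + d(σ_support, V) as an estimate alongside both raw heights.
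6. Check against stacks or force microscopy, because validation covers few lipids and corrected polarities agree largely by construction.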